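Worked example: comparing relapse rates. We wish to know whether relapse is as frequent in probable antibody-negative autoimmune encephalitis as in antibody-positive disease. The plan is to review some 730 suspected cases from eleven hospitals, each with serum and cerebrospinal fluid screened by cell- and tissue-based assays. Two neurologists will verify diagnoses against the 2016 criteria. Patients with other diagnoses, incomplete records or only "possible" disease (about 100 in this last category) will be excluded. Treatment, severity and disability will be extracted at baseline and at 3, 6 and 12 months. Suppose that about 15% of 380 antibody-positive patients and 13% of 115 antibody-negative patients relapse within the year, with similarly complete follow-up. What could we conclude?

A recorded relapse reflects a clinician's judgement of renewed deterioration. Residual epilepsy or infection can mimic it, and a known antibody may make the label easier to apply. If antibody-negative disease never truly relapsed, however, all 15 or so events would have to be mistakes. That is unlikely with neurologist-verified diagnoses and serial assessments, while testing both fluids by both methods limits the contribution of missed antibody-positive disease.

Excluding 100 "possible" cases could select a more severe or more heavily treated group. Those patients would matter to a claim about all suspected antibody-negative encephalitis, but the question concerns probable disease. Their exclusion defines that population, and including them would add diagnostic error.

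Precision is the larger limit. The counts are about 57/380 and 15/115, so the antibody-negative rate is 2 percentage points lower, with a rough 95% interval from 9 points lower to 5 points higher.

The reasonable conclusion is that probable antibody-negative disease relapses at a broadly similar frequency in the first year, under the treatment actually given. The risk ratio is about 0.87 (roughly 0.5 to 1.5), so no difference is evident, although a moderate one remains possible.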